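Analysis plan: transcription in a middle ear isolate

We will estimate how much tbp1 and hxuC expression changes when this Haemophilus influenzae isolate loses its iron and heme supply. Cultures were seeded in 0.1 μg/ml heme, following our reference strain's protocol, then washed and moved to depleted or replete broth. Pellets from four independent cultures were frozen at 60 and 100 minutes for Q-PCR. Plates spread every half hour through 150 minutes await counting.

We will read the complete viability curve first. Any reproducible decline, however modest or late, will put both harvests in doubt. We will not fall back on the harvest nearest peak counts, because heme-starved cells can yield erratic RNA while still growing normally.

If counts decline, we will repeat with more seed heme, starting at 2 μg/ml. The onset of RNA failure is poorly defined, so we will compare total RNA and target yields between cultures at both times. Fold changes will come from the lowest seed concentration giving sustained viability, reproducible RNA and clear regulation.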